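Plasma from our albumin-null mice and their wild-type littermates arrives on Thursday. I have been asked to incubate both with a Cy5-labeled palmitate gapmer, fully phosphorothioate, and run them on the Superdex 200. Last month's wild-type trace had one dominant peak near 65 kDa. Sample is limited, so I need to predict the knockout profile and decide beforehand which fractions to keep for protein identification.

Most people would keep just the lipoprotein fractions, expecting displaced palmitate to land there. But the conjugate can stay at 60–80 kDa without albumin, plausibly because histidine-rich glycoprotein grips its backbone. Even my wild-type peak doesn't prove albumin binding. I'll measure affinities and rank every candidate by site concentration divided by Kd, omitting albumin. For illustration, 1 µM at 4 nM scores 250, whereas 0.1 µM LDL at equal affinity scores 25. So I'm keeping the albumin-sized fractions too. That carrier assignment is tentative, and I'll test it by depletion and add-back.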